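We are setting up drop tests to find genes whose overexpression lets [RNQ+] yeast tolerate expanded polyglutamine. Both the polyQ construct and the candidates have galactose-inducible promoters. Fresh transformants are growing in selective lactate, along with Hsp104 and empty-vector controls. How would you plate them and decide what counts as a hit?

Split each culture, leaving half in lactate and giving half an overnight incubation in selective 2% galactose. Spot density-matched tenfold dilutions of both on galactose and glucose. A hit should reproducibly grow uniformly after preinduction while similarly treated vector remains inhibited.

Direct plating alone misses suppressors because polyQ aggregates before they can work, so even Hsp104 may yield only isolated colonies. Count these against vector, as a recurring excess suggests suppression, probably through progressive Rnq1 seed loss. The evidence is narrow, so try both routes with your controls first.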